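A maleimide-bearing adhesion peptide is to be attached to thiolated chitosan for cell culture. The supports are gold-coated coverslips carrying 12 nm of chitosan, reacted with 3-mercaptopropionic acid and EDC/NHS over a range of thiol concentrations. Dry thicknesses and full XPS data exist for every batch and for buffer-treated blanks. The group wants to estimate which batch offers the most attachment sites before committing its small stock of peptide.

An XPS sulfur signal comes from all sulfur in the outer several nanometers, whatever holds it there. Thus:

S(total) = S(gold thiolate, 162 eV) + S(thiol or disulfide, 164 eV) + S(oxidized or buffer, 168–169 eV).

Only the middle term can include attachment sites, so loading is indexed by L = S(total) × the 164 eV area fraction. Disulfides count toward L but do not react with maleimide.

L represents grafting only while chitosan covers the surface. The polymer is merely adsorbed, and surplus thiol seems to take its place on the metal, so sulfur can rise as coating disappears. This mechanism is inferred, but the loss is measurable: chitosan attenuates gold photoelectrons, so a receding film gives both lower thickness and stronger Au 4f. Both change before thiolate becomes detectable.

The order of work follows. First discard batches thinner than the blanks with increased gold, even without a 162 eV peak. Next discard any showing that peak. Calculate L only for the rest, and commit the peptide to the lowest concentration at which L plateaus.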